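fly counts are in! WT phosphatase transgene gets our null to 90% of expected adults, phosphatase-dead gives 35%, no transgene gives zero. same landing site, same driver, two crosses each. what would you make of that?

My read is that the protein probably has a noncatalytic role, such as scaffolding, while phosphatase activity may matter for full viability. Getting 35% from a null that gives no adults is substantial rescue, and the shared landing site and driver make the comparison a good one.

The main alternative is that the mutant retains a little activity, which could be enough when overexpressed. That depends on the substitution. In a cysteine-based phosphatase, losing the catalytic cysteine essentially abolishes activity, whereas mutating the general acid aspartate can leave some. Either can also trap substrate, and sequestering it could partly mimic dephosphorylation. Conversely, the mutant may be less stable, or have altered conformation or partner binding despite normal levels, in which case 35% understates what the protein can do without catalysis.

I'd start with a western comparing the two transgenes in null larvae, or whichever stage precedes the deaths, since surviving adults may be the best expressers. Then assay immunoprecipitated protein for activity, with a WT dilution series to establish your detection limit. Genotype a few rescued adults too, to confirm that they are null and carry the mutant transgene.

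For the next round, set up four or five independent crosses per genotype, aiming for at least 100 expected adults in each rescue class, and treat the cross as the replicate. Put both transgenes in a heterozygous background as well to check whether the mutant is toxic. If this is GAL4, a parallel set at 18°C is a cheap way to see whether rescue depends on high expression. Count dead pupae and check the survivors' fertility and morphology, because those may show you where the mutant falls short.

If levels match and activity is undetectable, you can reasonably conclude that the protein supports partial viability without measurable catalysis. If that becomes a central claim, or you want to attribute the shortfall to lost catalysis, I'd test a second mutant that doesn't trap substrate, ideally knocked in at the endogenous locus. Inactivate it by a different route, such as deleting the catalytic domain if the interaction domains can stay whole. If a verified inactive version rescues like WT, the shortfall was probably a side effect of your first substitution.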